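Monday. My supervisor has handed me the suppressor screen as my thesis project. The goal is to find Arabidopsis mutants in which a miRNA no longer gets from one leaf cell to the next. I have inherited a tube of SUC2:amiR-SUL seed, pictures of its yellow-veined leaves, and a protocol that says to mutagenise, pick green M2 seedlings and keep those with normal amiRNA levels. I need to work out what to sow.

First I should trace how the RNA reaches those yellow cells. Some passes through primary plasmodesmata into sieve elements and is delivered to young leaves. I could damage secondary plasmodesmata considerably and still see halos, so this seed could conceal mutants I want.

Starting the RNA in the epidermis with ATML1 would force it across secondary plasmodesmata before anything visibly bleached. I will make several single-locus lines, keep a pale, fertile one, and confirm that CA1-driven P19 reduces bleaching only when it can bind RNA.

The picking rule needs changing too. Severe defects may be lethal and enzymes are often redundant, so I should expect only partly greener blades. I will compare each plant's chlorotic share of rosette area with the parent's.

The abundance filter could also lose real hits. Where amiRNA is low, I will check whether its mesophyll/epidermis ratio is below the parent's, and keep the plant if so. Then I will test AGO1 loading and epidermal silencing.

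This design has a short track record, so I will pilot it before promising any number of mutants.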